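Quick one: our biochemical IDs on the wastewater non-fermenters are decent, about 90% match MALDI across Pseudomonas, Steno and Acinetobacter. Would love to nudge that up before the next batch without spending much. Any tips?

Ninety percent is already good for wastewater non-fermenters, since biochemical databases are built mainly around clinical isolates. The cheapest gain is probably standardising your oxidase test, because that single result carries a lot of weight in separating these three genera. Use fresh growth from blood or tryptic soy agar, pick with a plastic loop or wooden stick, and time the reading to the insert. Acinetobacter is negative and most Pseudomonas are quickly positive, while Steno is usually negative but can read positive with some products. Yours may be fine, so compare it with a second brand on about ten confirmed Stenos, and stick to one that reads them negative while still detecting Pseudomonas. For borderline results, run the profile both ways and confirm by MALDI if the name changes.

Next, tighten up the inoculum. Restreak from a single colony, use 18 to 24 hour growth, measure the turbidity and put up a purity plate from the same suspension, as wastewater colonies often carry a passenger. Grow the subcultures at about 30°C if they struggle at 37°C, but keep the panel at its specified temperature. If your kit allows a 48 hour reading, use it for weak profiles.

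Before the batch, spend half an hour sorting your existing mismatches. Wrong genera point towards oxidase, mixed cultures or inoculum, and are worth repeating. For missed Stenos entered as oxidase positive, first retest with the second brand and recalculate from the same well results. Keep positives that both brands confirm, since some strains really are positive. Wrong species within the Acinetobacter calcoaceticus-baumannii complex or the P. fluorescens and P. putida groups usually reflect the limits of biochemistry, so report those at group level. Check the MALDI scores too, since its library also has environmental gaps.

For doubtful isolates, a few cheap extras help. Acinetobacter is a non-motile coccobacillus, Steno is usually DNase positive and oxidises maltose, and growth at 42°C separates P. aeruginosa from P. fluorescens and P. putida. Try the revised routine on about ten old mismatches and a few good matches first. If the same disagreements persist, you've probably reached the database's ceiling, and I'd simply send anything below about 90% probability, or with an unexpected name, straight to MALDI.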